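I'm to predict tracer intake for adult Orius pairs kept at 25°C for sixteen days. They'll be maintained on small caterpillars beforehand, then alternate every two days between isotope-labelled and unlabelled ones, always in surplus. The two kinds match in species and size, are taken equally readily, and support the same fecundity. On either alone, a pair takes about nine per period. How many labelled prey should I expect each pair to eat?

I'm applying a single-food rate to an alternating schedule, which makes me pause, because an animal's last meals affect its next. When Orius gets moth eggs every other period, it eats only about a third as many caterpillars in between, probably coasting on reserves.

For that to happen, though, one food has to leave the bugs better nourished than the other. Mine are equivalent in both value and appeal. The bugs will begin each labelled period just as hungry as those behind the baseline figure, so ordinary arithmetic holds. Four labelled periods at nine each gives about 36 caterpillars per pair, half the intake on labelled prey throughout. I'll plan on that.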